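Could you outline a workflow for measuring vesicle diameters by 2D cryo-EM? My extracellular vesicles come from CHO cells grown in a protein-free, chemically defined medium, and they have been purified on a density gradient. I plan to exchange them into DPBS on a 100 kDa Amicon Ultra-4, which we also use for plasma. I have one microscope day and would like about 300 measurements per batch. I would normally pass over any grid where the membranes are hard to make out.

Your plan is fine. A 100 kDa wash causes trouble when the input is human plasma: judging from limited images, the retentate is highly granular and its LDL indistinct, even on a usable grid. Your vesicles come from protein-free medium and have been purified. They bring no bulk plasma protein and no crowd of HDL and LDL, and you have no LDL to find or lose. The usual preparation and grid criteria apply.

1. Dilute the gradient fraction in DPBS and concentrate it on the filter at the manufacturer's recommended speed. Refill and repeat until the gradient medium is washed out, without letting the membrane run dry.

2. Recover the retentate by gentle pipetting and keep it on ice.

3. Glow-discharge holey carbon grids. Apply about 3 µL of sample to each, blot in a cold, humid chamber and plunge into liquid ethane. Make several grids per batch across your normal range of blot times.

4. Take a low-magnification atlas of each grid, then inspect a few holes. Choose intact squares with vitreous ice and clear bilayers. Pass over grids with thick or crystalline ice, heavy frost or membranes you cannot trace, just as you normally would.

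5. Collect low-dose images across several squares, holding magnification and defocus range constant between batches.

6. Trace the outer membrane of every vesicle that lies wholly within the image. Convert its enclosed area A, using the calibrated pixel size, to an equivalent diameter with d = 2√(A/π).

7. Summarize each batch with a histogram, the median and the interquartile range.

Go ahead with the filter exchange, and collect from the clearest grids until you have 300 vesicles for each batch.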